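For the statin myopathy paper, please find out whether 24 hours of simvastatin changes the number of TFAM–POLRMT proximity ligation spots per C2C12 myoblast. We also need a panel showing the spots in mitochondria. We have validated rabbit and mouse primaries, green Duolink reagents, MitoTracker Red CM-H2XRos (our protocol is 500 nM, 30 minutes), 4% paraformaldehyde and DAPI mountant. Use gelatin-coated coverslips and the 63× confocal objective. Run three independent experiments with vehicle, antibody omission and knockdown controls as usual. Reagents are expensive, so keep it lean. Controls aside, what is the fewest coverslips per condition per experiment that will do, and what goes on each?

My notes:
The cheapest-looking layout is one coverslip carrying MitoTracker, green PLA and DAPI, giving me counts and pictures together. One coverslip holds plenty of myoblasts, and my replicates are the three experiments, so duplicates buy little. Green spots separate well from the red dye with sequential scanning, and the dye survives paraformaldehyde and permeabilisation. Neither cell numbers nor optics forces a second coverslip.

What bothers me is that the dye goes into living cells just before I fix the interaction I am counting. Once oxidised, CM-H2XRos is a lipophilic cation that concentrates heavily in mitochondria and reacts with protein thiols. At 500 nM for 30 minutes it could disturb respiration and the matrix environment where TFAM and POLRMT meet. Transcription initiation complexes turn over quickly enough to respond within that time. I don't know that the count would shift, but I can't treat this stain as inert.

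Would staining both conditions equally cancel any effect? Only if they took up equal amounts. This dye needs oxidation and membrane potential to accumulate, and simvastatin can alter both. Treated and vehicle mitochondria could therefore receive different doses, creating or hiding a difference in spots. Antibody omission and knockdown would show that the spots are specific, but would not expose that bias. Lowering the concentration would mean optimising a new protocol without settling the question.

The counts don't need a mitochondrial channel, though, because the endpoint is spots per cell. Only the illustration needs it, and a modest change in spot number there would not undermine where the spots sit. I also don't need that illustration three times.

I'll use one coverslip per condition per experiment for counting, with both primaries, green PLA and DAPI, and no MitoTracker. In just one experiment I'll add a second coverslip per condition with MitoTracker as well, used only for the panel. Across vehicle and simvastatin, that makes eight instead of six. The artefact is only a risk, but I'm fairly sure it justifies two coverslips.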